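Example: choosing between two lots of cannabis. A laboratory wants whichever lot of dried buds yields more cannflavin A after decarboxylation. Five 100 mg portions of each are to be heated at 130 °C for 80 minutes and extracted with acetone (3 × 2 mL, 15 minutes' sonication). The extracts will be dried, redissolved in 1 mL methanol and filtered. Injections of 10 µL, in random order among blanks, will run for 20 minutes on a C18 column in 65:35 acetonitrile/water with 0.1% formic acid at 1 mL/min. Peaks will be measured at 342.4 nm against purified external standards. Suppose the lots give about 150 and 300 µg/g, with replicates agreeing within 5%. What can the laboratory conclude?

Each 100 mg portion ends up in 1 mL, so the injected solutions contain about 15 and 30 µg/mL, comfortably measurable for a flavone that absorbs strongly near 342 nm. The far more abundant neutral cannabinoids absorb very little at that wavelength, and random injection order keeps instrument drift from favouring either lot.

Could 80 minutes at 130 °C destroy some cannflavin A? It might, and that could matter if the aim were to measure the content of unheated buds. But the laboratory wants the yield after decarboxylation, so any loss on heating is properly part of the result. Both lots also receive the same thorough extraction, leaving little room for a twofold difference in recovery. With five replicates agreeing within 5%, the gap of 150 µg/g is many times the scatter.

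The laboratory can conclude that the second lot yields about twice as much cannflavin A under these conditions, roughly 300 against 150 µg/g, and should choose that lot.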